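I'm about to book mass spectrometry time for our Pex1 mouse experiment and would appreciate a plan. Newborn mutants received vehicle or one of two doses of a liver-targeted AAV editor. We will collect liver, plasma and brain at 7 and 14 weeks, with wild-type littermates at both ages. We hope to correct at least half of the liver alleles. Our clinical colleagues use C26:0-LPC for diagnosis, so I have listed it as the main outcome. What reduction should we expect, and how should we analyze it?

Expect approximately no reduction in C26:0-LPC, in plasma or in the liver itself, at either dose. Change your main outcome now, or you could reject a treatment that works.

First, sort the assays by what they contain and what supplies them. Total C26:0 includes all the chains released by hydrolysis, most of them made in the body. C26:0-LPC is a small fraction whose level also reflects phospholipid synthesis, acyl remodeling, lysophospholipases, biliary clearance and possibly uncorrected blood-forming cells. The total can fall while that fraction stays put, although the responsible process is unknown.

Second, register separate predictions for week 14. Dietary phytanic and pristanic acids should normalize in liver and plasma, and may decline in brain. Hepatic C27 bile acid intermediates should normalize. Total very-long-chain fatty acids should approach wild type in liver and remain high in brain. In plasma, expect a large fall in total C26:1 and a small one in total C26:0.

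Third, make total hepatic C26:0 your primary outcome, supported by phytanic acid and the C27 intermediates. Divide each liver at collection so that these assays and LPC come from the same mice, and keep portions for sequencing and staining.

Fourth, wherever the age-matched controls differ, estimate fractional rescue as (vehicle − treated) / (vehicle − wild type), with a bootstrap confidence interval. Plot it by dose and age. Editing can keep rising at a low dose, so partial fatty acid rescue at week 7 may be nearly complete later. I would not expect LPC to catch up within your schedule.

Finally, compare unchanged LPC with editing, ABCD3, histology and the responsive lipids. Suspect inadequate correction if those are also poor.

This guidance rests on one mouse model through about four months. It does not tell us whether the remaining LPC is harmless, or how patients would respond.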